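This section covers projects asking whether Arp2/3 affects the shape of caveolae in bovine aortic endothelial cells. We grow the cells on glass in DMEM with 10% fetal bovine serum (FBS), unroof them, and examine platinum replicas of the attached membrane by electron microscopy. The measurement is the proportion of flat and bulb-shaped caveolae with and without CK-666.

1. Move attached cells into DMEM with 0.1% FBS for about 18 hours. Dosing in 2–10% serum leaves abundant branched actin and can hide a role for Arp2/3.
2. Apply 200 µM CK-666 for 4 hours at 37°C in L-15, still with 0.1% FBS. Omit added CO₂, because L-15 is buffered for air.
3. Give controls identical media with 0.2% DMSO, and measure the drug effect against them, because starvation can itself change the membrane. An extra group in 10% FBS reveals that change.
4. Unroof quickly in ice-cold buffer containing 2 µM phalloidin and fix immediately. Warm, drug-free medium with serum restores branches within 30 seconds.
5. Before classifying shapes, score the fraction of caveolae touching branched actin in every group. The regimen rests on qualitative evidence from clathrin work, so it needs this check. Branches should be present in controls and rare after treatment, although unbranched filaments will remain.
6. If branches are still common, record unchanged shapes as inconclusive, because Arp2/3 was still working.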